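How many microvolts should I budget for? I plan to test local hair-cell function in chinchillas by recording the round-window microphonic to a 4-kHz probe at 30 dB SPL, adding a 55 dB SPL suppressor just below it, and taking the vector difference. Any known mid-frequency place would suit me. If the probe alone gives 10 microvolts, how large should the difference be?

Expect about 1.3 microvolts, roughly 18 dB down, even in a healthy ear. A nearby suppressor leaves little residual, possibly because currents around the probe's peak cancel.

Move the suppressor to 2.1 times the probe frequency, or 8.4 kHz, and you should get about 4 microvolts, a gain of 10 dB. The residual reflects the suppressor's place, so you would then be testing the 8.4-kHz region. Since you don't need the probe's own peak, choose your target, put the suppressor there, and divide its frequency by 2.1 to set the probe.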